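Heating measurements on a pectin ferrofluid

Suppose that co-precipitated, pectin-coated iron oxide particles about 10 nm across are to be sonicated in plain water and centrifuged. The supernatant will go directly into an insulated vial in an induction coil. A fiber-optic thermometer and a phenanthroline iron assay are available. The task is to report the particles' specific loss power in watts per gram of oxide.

An elemental assay counts every form of iron, whereas only magnetic particles give appreciable heat in the coil. A mass derived from the assay is therefore suitable when essentially all the iron is in those particles.

That condition fails when co-precipitated particles are warmed with a large dose of citric acid and then centrifuged. Often about half the remaining iron is nonmagnetic, even with a pectin coating, and the magnetic oxide mass has to be found separately, for instance from the fluid's spontaneous moment.

The present particles are dispersed in water alone. For pectin-coated material prepared this way, magnetic iron and total iron agree, and the ordinary procedure applies.

First, sample the supernatant after centrifugation, since the starting mass includes material lost to the pellet. Digest a known volume completely, reduce the iron, develop the phenanthroline color and read it against standards. Allow for all dilutions.

Second, divide the iron concentration by 0.70, the approximate mass fraction of iron in the oxide. This gives the oxide concentration, c.

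Third, place a known volume V in the vial and let its temperature settle. Switch on the field and record temperature against time, noting the field amplitude and frequency. Run a water blank under the same conditions.

Fourth, fit the initial slope of the temperature curve and subtract the blank's slope. Multiply by the sample's heat capacity to obtain the heating power, P. For a dilute aqueous fluid, the heat capacity is about 4.18 J/K for each gram of sample.

Finally, calculate specific loss power as P/(cV). With P in watts, c in grams per milliliter and V in milliliters, the answer is in watts per gram of oxide. Report this value with the field conditions, using the assay-derived mass as it stands.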